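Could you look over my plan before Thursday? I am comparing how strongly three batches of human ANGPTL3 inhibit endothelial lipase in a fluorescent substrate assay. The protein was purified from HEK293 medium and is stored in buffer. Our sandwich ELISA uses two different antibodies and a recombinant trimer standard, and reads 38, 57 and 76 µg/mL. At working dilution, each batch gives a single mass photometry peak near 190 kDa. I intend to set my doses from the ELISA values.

Readings like yours arise whenever a molecule binds both the capture and detection antibodies, so the ELISA counts monomers as well as trimers. That matters in serum, where most ANGPTL3 appears to be full-length monomer that cannot inhibit endothelial lipase. There, an ordinary sandwich overstates the active pool, and you would use one monoclonal for both capture and detection to measure trimers.

Your batches, however, each give a single peak near 190 kDa, the mass of intact trimer. Samples and standard are in the same form, and there is no appreciable monomer to inflate the readings. Go ahead with your ELISA values.

1. Divide ng/mL by 190 to obtain nM trimer. Your stocks are 200, 300 and 400 nM.
2. Prepare matching dilution series from all three batches.
3. Run them in replicate with the same lipase preparation, including buffer-only and no-enzyme controls.
4. Fit the inhibition curves and compare their half-maximal concentrations, with confidence intervals.

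You do not need a new immunoassay or any correction factor.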